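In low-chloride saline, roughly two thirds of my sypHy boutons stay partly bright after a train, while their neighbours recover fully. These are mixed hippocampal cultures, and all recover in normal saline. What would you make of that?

My best bet is that the boutons staying bright are glutamatergic and those recovering are GABAergic. SypHy labels both, and two thirds is a plausible excitatory share. Newly retrieved vesicles contain bath saline, and luminal chloride both activates VGLUT and leaves as glutamate enters, so glutamatergic vesicles could be especially sensitive to its removal.

To test that, record on gridded coverslips, then fix and stain the same fields for VGLUT1 and VGAT, scoring recovery blind to identity. Live labelling with a red luminal VGAT antibody is a good alternative if registration is awkward. Meanwhile, check whether boutons along one axon behave alike in your existing movies, as a cell type difference predicts.

You also need to separate failed reacidification from stalled endocytosis. Briefly apply pH 5.5 MES saline, also low in chloride, during the plateau. Signal that survives is in poorly acidified internal compartments, whereas a plateau that disappears is on the surface. Compare with a wash before stimulation to account for resting surface reporter.

An internal plateau may depend on your recipe, because in low chloride, trapped buffer can limit how far glutamatergic vesicles acidify. If you use gluconate with around 25 mM HEPES, try 5 mM HEPES and, separately, non-buffering methanesulfonate. Slow but complete recovery would mean these vesicles can acidify fully in low chloride.

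The main alternative is that strongly releasing boutons outrun their retrieval capacity in low chloride. Plot the remaining fraction against peak size, normalised to the ammonium chloride response, and try a train a third as long. If the split follows response size rather than transmitter type, pursue that explanation.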